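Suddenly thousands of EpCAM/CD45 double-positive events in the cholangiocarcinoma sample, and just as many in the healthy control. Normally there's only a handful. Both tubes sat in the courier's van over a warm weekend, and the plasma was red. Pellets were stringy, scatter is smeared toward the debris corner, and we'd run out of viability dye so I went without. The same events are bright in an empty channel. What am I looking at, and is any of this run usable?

You're almost certainly looking at dead and dying leukocytes, which autofluoresce and bind antibodies nonspecifically. The empty-channel signal and matching healthy control point to artifact, while red plasma and stringy pellets (released DNA) fit heat damage.

None of it is usable for CTC counts. Gating out the empty-channel events won't restore lost tumor cells, so record it as not evaluable, rather than zero, and request a redraw. Keep the files as a reference for rejecting samples.

Next time, ship early in the week at 15 to 25 °C in an insulated box with a logger, and process EDTA blood within 24 hours, or use preservative tubes if delays are likely. Restock the viability dye for unfixed samples (DAPI will do), and flush the cytometer well before anyone else runs.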